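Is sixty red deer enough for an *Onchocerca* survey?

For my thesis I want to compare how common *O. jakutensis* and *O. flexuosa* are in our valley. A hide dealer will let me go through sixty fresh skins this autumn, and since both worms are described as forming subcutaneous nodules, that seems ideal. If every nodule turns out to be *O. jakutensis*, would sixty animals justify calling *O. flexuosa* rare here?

No, and adding skins won't help. When a red deer is skinned, *O. flexuosa* nodules stay on the carcass, chiefly in the back-muscle fascia, while those of *O. jakutensis* stick to the skin. You could get your result whether *O. flexuosa* is scarce or common.

That comes from watching where nodules end up in visibly infected Swiss red deer, without a tally for each surface, so there is no miss rate to correct your figures with. Assume it applies in your valley.

On each deer, go over the inside of the skin at the lower back and thighs. Then go over the exposed fascia from shoulder blades to sacrum, plus the thighs. Do both even after finding nodules, because mixed infections occur. Pot the nodules by animal and surface, digest the worms out with subtilisin, fix them in 70% ethanol, and back up your microscopy with nd5 sequencing.

Ask the dealer which game larders supply him, and do your sixty examinations there on skinning days, with skin and carcass side by side.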